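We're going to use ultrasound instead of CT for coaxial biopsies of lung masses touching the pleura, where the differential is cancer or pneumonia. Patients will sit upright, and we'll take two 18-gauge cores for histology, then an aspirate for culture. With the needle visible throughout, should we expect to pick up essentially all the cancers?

I wouldn't count on it. You're relying on one sample for that diagnosis while holding two. Good methods still fail, and a weaker companion can fill some gaps if it fails in other cases. Seeing your needle in the mass doesn't prove that the cores contain tumour, so expect some cancers to pass as inflammation, with any evidence in the aspirate unexamined.

Under CT, aspirate cell blocks are inferior to cores but catch different cancers, and adding them cuts misses roughly in half. The reason is unknown and the evidence retrospective, so with ultrasound it's a suspicion to test.

Aspirate through the introducer just before withdrawal, keep a sterile share for culture, and send the rest in formalin for a cell block. Act on either positive, follow up the negatives, and count how many confirmed cancers only the block revealed.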